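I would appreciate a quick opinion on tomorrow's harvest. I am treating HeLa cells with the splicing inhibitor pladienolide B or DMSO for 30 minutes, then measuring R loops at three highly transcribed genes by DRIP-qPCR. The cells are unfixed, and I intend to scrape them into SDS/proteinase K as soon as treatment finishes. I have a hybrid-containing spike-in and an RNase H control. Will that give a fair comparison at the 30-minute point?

Lyse promptly at 30 minutes, just as you planned. A drug-free resealing period is useful after reversible Top1 poisons such as camptothecin, because SDS turns the trapped enzyme into nicks that seem to let hybrids escape. Pladienolide B acts on the spliceosome and does not trap Top1, so waiting would only blur your time point. Handle both groups alike and add the spike-in before immunoprecipitation. Normalize each gene's percent input to the spike-in's, take the ratio of treated to DMSO, and confirm that RNase H removes the signal.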